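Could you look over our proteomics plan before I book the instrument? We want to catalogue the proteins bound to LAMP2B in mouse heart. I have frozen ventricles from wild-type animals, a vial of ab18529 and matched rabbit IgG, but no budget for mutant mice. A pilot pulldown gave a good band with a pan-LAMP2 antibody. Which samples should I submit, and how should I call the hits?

The usual approach calls everything enriched over IgG a LAMP2B partner, but ab18529 can also bring down substantial LAMP2A, whose partners would pass that filter. Weak CD63 or Alix hits would be especially doubtful, as both associate with LAMP2A. Peptides from the shared luminal domain will not tell you which isoform you caught.

1. Check your lot in heart lysate before booking, since the cross-reactivity evidence comes from a single human cell line. Confirm that your antibodies recognize the mouse proteins.
2. Precipitate equal portions with ab18529, anti-LAMP2A ab18528, pan-LAMP2 and IgG, and probe every eluate with both isoform antibodies. This matters most, because LAMP2A in the ab18529 eluate means that capture is mixed.
3. Submit the anti-LAMP2A pulldown alongside the ab18529 and IgG samples. Treat hits favoring ab18529 as candidates, and leave shared hits unassigned.
4. If capture is mixed, describe hits as co-precipitating with an anti-LAMP2B antibody that also recovers LAMP2A.

Firm assignments must await knockout material, perhaps cultured cells, in which a hit persists without LAMP2A and disappears without LAMP2B.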